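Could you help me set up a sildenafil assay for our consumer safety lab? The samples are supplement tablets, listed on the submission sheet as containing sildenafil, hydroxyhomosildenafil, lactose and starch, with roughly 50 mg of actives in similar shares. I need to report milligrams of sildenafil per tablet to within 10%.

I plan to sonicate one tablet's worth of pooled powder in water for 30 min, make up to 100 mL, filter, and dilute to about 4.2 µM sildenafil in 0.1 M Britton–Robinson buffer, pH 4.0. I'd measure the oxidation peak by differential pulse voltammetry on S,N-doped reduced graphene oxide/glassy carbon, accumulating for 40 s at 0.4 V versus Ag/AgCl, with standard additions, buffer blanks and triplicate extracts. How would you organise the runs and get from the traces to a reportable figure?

The hydroxyhomosildenafil on the submission sheet determines which method you need. It differs from sildenafil only in having a hydroxyethyl group in place of the methyl on the piperazine ring. Both undergo essentially the same piperazine oxidation, so their peaks should overlap heavily, and your electrode has no feature that would select between them.

With similar shares and broadly similar responses, a tablet containing 25 mg of sildenafil could read as roughly 50 mg. Even if the analogue responded only a quarter as strongly, the bias would be about 25%. Standard additions correct for matrix effects on sensitivity, but still count the analogue's current as sildenafil. Your blanks could be clean and your triplicates tight while the answer was far outside tolerance.

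I would use HPLC with UV detection, or LC-MS, and organise the work as follows.

1. Weigh and powder ten or more tablets, then take three portions, each equal to the mean tablet mass.
2. Sonicate each in about 50:50 acetonitrile and water, which also covers the poorly water-soluble free base. Make up to 100 mL, filter and dilute tenfold, giving roughly 25 µg/mL sildenafil.
3. Using standards of both compounds, adjust a C18 separation with ammonium acetate and acetonitrile until resolution is at least 1.5, detecting near 290 nm. LC-MS distinguishes their protonated ions at m/z 475 and 505.
4. Run a blank, calibrators spanning about 5–50 µg/mL, the extracts, spiked powder and a closing check standard. Aim for recovery of 95–105%.

Milligrams per tablet equal the measured concentration in mg/mL × 100 mL × 10 × (mean tablet mass/portion mass). Report the mean and uncertainty as free base, multiplying by 0.712 if your calibration is expressed as sildenafil citrate.

If you only have voltammetry, use it to screen for sildenafil-type compounds and send the tablets out for quantification.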